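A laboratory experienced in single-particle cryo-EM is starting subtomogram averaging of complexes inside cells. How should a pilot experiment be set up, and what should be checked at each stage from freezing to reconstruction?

Use ribosomes in an easily vitrified cell, such as yeast, to test the whole workflow before tackling your target. Aim for 10 lamellae, 30 to 50 tilt series and 10,000 to 20,000 particles.

Plunge freeze on 200 mesh grids with back blotting, checking for intact film and a single cell layer. Apply protective platinum and mill to 150 to 200 nm, polishing at 30 to 50 pA. Screen the first lamellae in the TEM for crystalline ice reflections, curtaining and contamination before making more.

At 300 kV with an energy filter, collect dose-symmetric series in 3° steps to about ±54° around the lamella pretilt. Start near 2 Å per pixel, 2 to 4 µm underfocus and 120 e⁻/Å² total. Expect weaker spectra than in single-particle work, with low-tilt CTF fits around 6 to 10 Å. If yours are worse, plot them against local thickness and mill thinner if they track it. More dose per image tends to raise the confidence score without extending these fits.

Process with Warp, AreTomo, RELION and M. Discard bad tilts, measure thickness, and verify both map and defocus handedness early. Inspect template matches in the tomograms and remove duplicates, which inflate the FSC.

A ribosome map near 10 Å, showing features absent from the low-pass filtered template, validates the pipeline. If it stalls beyond 20 Å, revisit thickness and tilt alignment. Finally, count your real target per tomogram, because abundance usually determines feasibility.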